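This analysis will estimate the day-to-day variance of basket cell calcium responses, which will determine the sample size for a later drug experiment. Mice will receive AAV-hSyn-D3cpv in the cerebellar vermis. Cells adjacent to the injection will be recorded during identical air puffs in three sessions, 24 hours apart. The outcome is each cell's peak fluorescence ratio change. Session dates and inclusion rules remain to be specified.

Most people would wait three weeks for expression, but cell deterioration could then inflate the variance. These interneurons are bright by days 3–4 and may remain usable only until about day 6, or day 12 with mannitol.

We will habituate before surgery and give mannitol (15%, 30 mL/kg intraperitoneally) 15 minutes before injection. With a cautious day-10 deadline, the latest start is deadline − (sessions − 1) × spacing, or day 8. We will record on days 5–7. Because the evidence is limited, pilot stacks must first confirm intact axons and somata through day 10.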